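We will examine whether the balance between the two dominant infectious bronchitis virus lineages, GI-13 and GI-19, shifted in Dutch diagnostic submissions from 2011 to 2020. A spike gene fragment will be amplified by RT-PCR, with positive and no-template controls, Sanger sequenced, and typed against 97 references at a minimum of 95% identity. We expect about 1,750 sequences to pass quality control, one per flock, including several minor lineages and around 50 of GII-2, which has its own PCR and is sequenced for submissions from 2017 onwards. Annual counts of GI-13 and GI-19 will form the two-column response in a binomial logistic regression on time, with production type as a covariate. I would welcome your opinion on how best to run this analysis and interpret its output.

The feature to think through is the addition of GII-2 sequencing in 2017, since a change in what gets counted can imitate a trend. It would matter if the response were each lineage's share of all sequences, because the denominator would grow partway through. Here the denominator is GI-13 plus GI-19, so adding GII-2 records leaves their ratio untouched. GII-2 also has its own PCR, so detection of the other two is unchanged. Even if it occasionally became the one sequence recorded for a coinfected flock, there are only about a dozen a year among roughly 175, and they would have to displace one lineage preferentially. The full decade can be used.

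Tabulate GI-13 and GI-19 counts by year and production type, and fit the two-column response against centred year plus production type. Plot the observed annual proportions with confidence intervals alongside the fitted curves. Because related outbreaks can make flocks less than independent, check dispersion and use quasibinomial errors if needed. If the plot shows a rise and fall, use a low-complexity spline for year. A year by production type interaction will test whether the trend differs between sectors.

With GI-13 in the first column, the exponentiated year coefficient is the annual multiplier of the odds that a sequence is GI-13 rather than GI-19, at a given production type. For example, 1.10 per year corresponds to about 2.4-fold from 2011 to 2020. Report it with its 95% confidence interval and the fitted proportions for the first and last years.

The planned regression answers your question. An interval wholly above one indicates a shift towards GI-13 among Dutch diagnostic submissions, and one wholly below indicates a shift towards GI-19. An interval spanning one means that no steady shift was detected, with its limits showing how large a change remains plausible.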